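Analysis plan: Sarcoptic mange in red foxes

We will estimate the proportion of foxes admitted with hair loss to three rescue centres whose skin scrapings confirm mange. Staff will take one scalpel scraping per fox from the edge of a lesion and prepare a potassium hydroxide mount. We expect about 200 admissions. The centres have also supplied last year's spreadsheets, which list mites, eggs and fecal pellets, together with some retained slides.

Primary outcome. A slide will be positive if it contains any accepted feature, including pieces of mite or eggshell. Scraping dismembers mites and hatching breaks shells, so the existing columns could omit positive foxes however completely the slides are searched.

Reading. After training on a shared image set, readers will cover each slide at 100× and complete five fields. "Mite" requires mouthparts and most of the body in a single view. "Egg" requires a complete shell. "Mite fragment" covers pieces with mouthparts, lone legs and body pieces, including those showing just a bristle or several spines. "Eggshell fragment" covers hinged V-shaped shells, boat-like halves, slivers and irregular scraps. "Pellets" requires a pile.

Verification. Two experienced readers must agree on any result resting solely on pellets. Slivers and scraps, which can resemble artefacts, will be photographed and read again before the slide is discarded.

Estimates. With N slides examined, we will report three proportions.

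1. The primary estimate is A/N, where A counts slides with any of the five features.
2. The traditional estimate is B/N, where B counts slides with mites, eggs or pellets. The yield added by fragments is (A − B)/N.
3. The cautious estimate is (A − C)/N, where C counts positives supported only by slivers or scraps.

Earlier records. We will ask each centre how it handled fragments and will reread its usable slides. Where fragments were reliably entered as mites or eggs, the totals will stand. Other records that cannot be rechecked will be reported as the proportion "with mites, eggs or fecal pellets recorded", a lower bound on confirmable mange. We will say that the remaining foxes had none of these three recorded and that fragments were not listed separately. We will not claim that they lacked microscopic evidence.

Limitations. Losses could approach one positive in three, but this expectation rests on sparse human evidence and will not be used to scale our counts. Our own value of A − B will show the effect in foxes. A scraping can also miss an infestation altogether.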